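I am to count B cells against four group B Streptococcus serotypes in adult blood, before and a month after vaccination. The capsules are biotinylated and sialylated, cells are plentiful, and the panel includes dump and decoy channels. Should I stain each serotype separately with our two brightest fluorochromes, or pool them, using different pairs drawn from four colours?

Either way, a stain decides identity for me, and I haven't asked who else takes it up. Markers tend to lose their exclusivity in populations outside the original testing. I remember that O4, a marker of the myelin-forming lineage, also appears on incompletely reprogrammed rat fat stromal cells and flatters the conversion rate.

My equivalents are B cells that bind several capsules, probably through Siglecs recognising sialic acid. In separate tubes they would look specific every time, raising the baseline and possibly shrinking the apparent fold response. They really do bind the sugar, so dump, decoy and double labelling can't expose them.

I'll pool, which makes them visible. But merely discarding them could lose specific cells that also bind through Siglecs, so I'll first block with anti-Siglec-9 at 10 µg/mL, trying 15–20 minutes on ice. At both time points I'll count only cells with their serotype's two fluorochromes and no third, and list remaining cross-reactive cells separately.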